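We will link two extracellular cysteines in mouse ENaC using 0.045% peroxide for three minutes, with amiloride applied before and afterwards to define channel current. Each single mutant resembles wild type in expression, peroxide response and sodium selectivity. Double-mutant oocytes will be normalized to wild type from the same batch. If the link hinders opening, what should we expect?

Leak is the usual worry, but the amiloride applications already subtract it. More relevant is assigning a reagent's whole effect to one reaction, which misleads whenever a second reaction escapes the control. Peroxide can do this by inhibiting through a lone engineered cysteine, in a way that DTT cannot reverse. That would make a single mutant more sensitive than wild type, however, and neither is. Expect an extra, DTT-reversible loss in the double mutant that fairly reflects linking, and proceed as drafted.

1. Apply peroxide, wash for one minute and measure.
2. Reverse with 10 mM DTT for two minutes.
3. Divide the fraction of current left after peroxide in the double mutant by that in wild type, and subtract from one.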